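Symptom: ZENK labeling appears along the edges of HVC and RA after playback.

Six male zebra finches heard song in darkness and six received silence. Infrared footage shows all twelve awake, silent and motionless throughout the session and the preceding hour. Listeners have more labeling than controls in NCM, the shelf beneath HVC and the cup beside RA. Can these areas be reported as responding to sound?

Diagnosis: Labeling near song nuclei can mislead when playback makes birds hop, because movement induces ZENK in neighboring tissue even in the dark. In that case, the comparison must be restricted to still birds. Here the footage shows that both groups were already still, so movement cannot explain the difference. The shelf, cup and NCM are also where a quiet listener should respond.

Action: Keep all twelve birds, run the ordinary comparison of playback with silence for each region, and report the reliable increases as hearing responses.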